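When does treating samples alike obscure what they can do?

Primary lung alveolar cells need supporting fibroblasts in culture. Give the same support to alveolar cells made from stem cells, and they begin losing their characteristic markers. Each population needs its own conditions before their likeness can be judged.

Similarly, indole shields Pseudomonas from an antibiotic, but mutations can move the effective concentration, possibly by rebalancing stress and defence. A mutant tested only at the parent strain's dose may appear unprotected. Both comparisons mistake an unsuitable setting for a deficiency.

**Worked case**

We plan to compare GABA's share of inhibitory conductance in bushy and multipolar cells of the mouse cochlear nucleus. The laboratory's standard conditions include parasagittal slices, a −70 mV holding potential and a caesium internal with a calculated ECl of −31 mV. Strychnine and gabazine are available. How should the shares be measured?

One inherited setting would serve two receptors in two cell types, and need not suit them all. Voltage corresponds to indole dose, and current to protection. GABA-A currents can reverse 10–15 mV below glycine currents, reaching about −65 mV in multipolar cells. Holding at −70 mV could understate their GABA/glycine ratio severalfold while affecting bushy cells modestly, masking a real difference.

Published experience is mixed and the cause unresolved, so determine both reversals in every cell. Whole curves, as used for the bacteria, are the remedy. Record from −105 to +15 mV in control solution, strychnine, and finally both blockers. Correct for junction potential and series resistance, then subtract strychnine from control to isolate glycine. Fit splines, take slopes at −60 mV, and report g_GABA/(g_GABA + g_gly) per cell.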